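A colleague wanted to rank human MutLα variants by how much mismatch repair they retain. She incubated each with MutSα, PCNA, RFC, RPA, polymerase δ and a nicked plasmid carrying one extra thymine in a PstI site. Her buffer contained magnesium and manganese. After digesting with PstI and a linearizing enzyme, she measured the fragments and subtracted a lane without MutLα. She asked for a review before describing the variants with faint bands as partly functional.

Most people would start with that same blank, but it removes a source of false signal. PstI can nick the insertion-free strand of an unrepaired +T site. If MutLα has cut the other strand within about five nucleotides, fragments form without synthesis. A variant that merely nicks could therefore pass as partly competent for repair.

She should give each variant its own tube lacking only polymerase, retaining MutSα, the other proteins, nucleotides and both metals. For every lane, she should calculate 100 × fragments / (fragments + full-length linear DNA), then subtract the matching polymerase-free value and report both raw numbers. The correction is approximate, and its size with her proteins needs measuring. Endonuclease-dead MutLα should eliminate background caused by nicking.

A blank without MutSα is no substitute. It loses the nicks too, and with yeast proteins this omission frees polymerase δ to displace strands, inflating background. Human MutSα may not suppress displacement, which she can check by comparing its omission with the human counterpart of mispair-binding-defective Msh2-Msh6(F337A). That mutant also tests whether repair requires mispair recognition.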